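When a drug affects two processes and we remember only one, we misread what it does. Take streptomycin, used in leaves to halt repair of the photosynthetic apparatus. You would expect it to spare the enzyme that removes the pigment zeaxanthin, since it doesn't block that enzyme's manufacture. Yet removal slows, possibly in response to the stalled repair.

Or take N-acetylcysteine, added to irradiated leukemia cells to ask whether a protective drug works through reactive oxygen. Protection seems to vanish. But the pair kills even unirradiated cells, apparently for reasons unrelated to scavenging. What unites these cases is an error of attribution, whatever their mechanisms.

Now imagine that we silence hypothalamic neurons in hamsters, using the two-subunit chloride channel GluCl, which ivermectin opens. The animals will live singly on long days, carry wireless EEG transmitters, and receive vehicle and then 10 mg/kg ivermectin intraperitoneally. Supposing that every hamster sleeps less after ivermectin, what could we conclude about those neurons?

Notice that the drug and its intended action always arrive together. Any other action therefore enters the result too, and can be every bit as reproducible. Ivermectin is our streptomycin, the silenced cells are the halted repair, and the rest of the sleeping brain is what we assume is untouched. If the drug rouses hamsters by itself, we could announce sleep-promoting neurons that do no such thing.

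So we could conclude nothing about them, even tentatively. In mice lacking a functional channel, 10 mg/kg can produce more waking and less NREM and REM sleep. The mouse evidence is slim, but suggests a tight window: 5 mg/kg is effective with no detectable disturbance of controls, and 2.5 mg/kg doesn't move sleep even with both subunits. Hamsters need their own calibration. Starting at 5 mg/kg, look for a dose that silences the cells yet spares sleep in animals given only the β subunit. Then repeat with both groups, and test the group-by-treatment interaction.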